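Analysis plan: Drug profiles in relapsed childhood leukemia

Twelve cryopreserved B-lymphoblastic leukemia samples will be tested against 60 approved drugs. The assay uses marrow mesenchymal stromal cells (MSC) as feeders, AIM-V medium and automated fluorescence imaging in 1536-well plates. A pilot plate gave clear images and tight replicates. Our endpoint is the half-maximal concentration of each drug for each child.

All samples will be plated in MSC-conditioned medium. Lymphoblasts added in fresh medium can detach the feeders into uncountable clumps, and a clean pilot does not protect later aliquots.

Three days before thawing, separate MSC dishes at about 70% confluence will be rinsed with PBS and changed to AIM-V. One day before thawing, assay wells will receive 900 washed MSC in 4 µL of fresh AIM-V. At thawing, the dish medium will be centrifuged and used immediately, undiluted, to suspend the lymphoblasts. Each well will keep its medium and gently receive 5,000 cells in 2 µL, making one third conditioned medium. Dosing follows after 24 hours, and imaging 72 hours after that.

Before fitting vehicle-normalized curves, we will review predose and final coculture images for holes and clumps, and vehicle wells for MSC loss and scatter. Strong detachment will trigger a repeat.

Because the size of the benefit is uncertain, several samples will also run in fresh medium. Potencies should match within repeat variability wherever both layers survive.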